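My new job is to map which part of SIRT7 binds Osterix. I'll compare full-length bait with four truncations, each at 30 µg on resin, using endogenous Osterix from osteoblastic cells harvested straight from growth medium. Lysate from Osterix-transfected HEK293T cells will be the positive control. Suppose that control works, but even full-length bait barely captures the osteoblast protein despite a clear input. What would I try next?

Harsher extraction is tempting, but a clear input would mean that Osterix is already in the tube. What stands out is that my bait is a catalyst, and the prey can exist in a before and an after form. The after form is often the weaker ligand, and a blot for total protein counts both alike.

In osteoblasts, sirtuins probably keep most Osterix deacylated. The transfected control may work simply because so much protein swamps those enzymes, so it vouches for my beads without vouching for my osteoblast lysate. With full-length binding near the detection limit, every truncation would look defective, and I could assign importance to regions that have none.

My next move should be to stock the cells with acylated Osterix before I break them, as inhibition at lysis comes too late. I'll give 10 mM nicotinamide for 24 hours, which raises both Osterix acylation and capture in this system, and keep matched vehicle dishes. About 500 µg of each lysate will go on full-length and tag-only resin overnight at 4°C, with no added NAD⁺, followed by five washes. Once the treated lysate gives a usable signal relative to its own input, I'll run the truncations with it, keeping the vehicle lysate alongside.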